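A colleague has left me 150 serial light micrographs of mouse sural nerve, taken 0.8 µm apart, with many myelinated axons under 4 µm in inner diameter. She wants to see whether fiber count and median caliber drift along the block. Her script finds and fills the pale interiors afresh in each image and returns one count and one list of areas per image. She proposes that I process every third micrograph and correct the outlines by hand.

The script finds its starting points afresh in each image, so nothing travels between sections. Thin axons make skipping costly when a tracker carries a seed forward. Across a wider gap, that seed misses the small interior so much more often that total corrections rise despite the shorter series. Here, an image is equally easy to segment whether or not its neighbor was processed, and her question does not require following individual fibers.

Her plan is sound. Taking 50 images at 2.4 µm intervals should leave about a third of the outline corrections.

I will keep the images in grayscale to avoid opening gaps in the myelin, run the script, remove any filled spaces between sheaths and draw in interiors too small to fill. Then I will convert areas with d = 2√(area/π) and plot count and median diameter against distance along the block. Successive images contain largely the same fibers, so I will present the curves as a description of this one nerve, without treating the images as independent replicates.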